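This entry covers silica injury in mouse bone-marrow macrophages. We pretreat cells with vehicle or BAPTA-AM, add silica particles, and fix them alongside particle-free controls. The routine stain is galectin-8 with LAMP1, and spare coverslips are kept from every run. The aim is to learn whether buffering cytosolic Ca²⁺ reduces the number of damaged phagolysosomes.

1. Add galectin-3 as the primary damage stain. Galectin-8 recruitment can require local Ca²⁺ leakage, so BAPTA-AM may erase its puncta while membranes remain broken.
2. Count galectin-3-positive compartments per cell independently, because galectin-8 masks would hide damage.
3. Subtract each treatment's particle-free mean to remove background, then compare treatments.
4. Report galectin-8 separately as a response. Its Ca²⁺ dependence is known from human macrophages, so check whether chelation removes it from galectin-3-positive compartments here.
5. Confirm apparent protection by preloaded dextran release, because galectin-3 can miss small lesions.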